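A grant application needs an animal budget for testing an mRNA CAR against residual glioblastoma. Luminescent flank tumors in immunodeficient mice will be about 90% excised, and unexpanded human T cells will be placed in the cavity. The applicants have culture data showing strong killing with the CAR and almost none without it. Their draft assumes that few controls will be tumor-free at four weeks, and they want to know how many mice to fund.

Start from how a mouse becomes tumor-free. Let b be the probability that T cells clear the remnant without a CAR, and let c be the fraction of remaining mice that the CAR rescues. Treated remission is b + (1−b)c, so the visible benefit is only (1−b)c.

Despite weak killing in culture, local unexpanded cells can make b roughly 0.8–1.0. Taking b = 0.85 and c = 2/3 gives 95% against 85%. For 80% power at two-sided 5% significance, each arm needs 7.85 × (0.0475 + 0.1275)/0.10², or about 140 mice.

Background clearance starts late, however, so budget for a primary comparison of log bioluminescence changes during days 2–8 against same-donor mock cells. Scan postoperatively and every other day. With standard deviation σ and target difference Δ, each arm needs about 16(σ/Δ)² + 1 mice, or 17 when Δ equals σ.

Consider five days of expansion to lower b. Evidence is limited, and the timing comes from twice-dosed expanded cells, so fund donor pilots to check σ and the window.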